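Five minutes in Toluidine Blue turns roughly handled leaf hairs pink-purple, the sign of pectin. Gently collected hairs stay mostly pale, although they reach the same colour in an hour. Their undamaged cells probably admit dye slowly. In general, a blank result can reflect how well a specimen is sealed as much as what it contains.

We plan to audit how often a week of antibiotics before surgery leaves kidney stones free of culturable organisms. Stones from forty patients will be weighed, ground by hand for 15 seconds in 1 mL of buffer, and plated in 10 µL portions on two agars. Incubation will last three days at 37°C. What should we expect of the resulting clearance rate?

Success in this audit means finding nothing in a compact specimen. Wherever detection requires passage into or out of such material, restricted passage can imitate absence. Match the parts:

- Pectin corresponds to the surviving organisms.
- The intact cell corresponds to the coarse fragment that probably traps them.
- A pale hair corresponds to an empty plate.

Expect the clearance rate to flatter the antibiotics. The match is imperfect, since dye must get in whereas microbes must get out, so longer waiting is no assured cure.

Survivors may yield only a few colonies when 1% of the suspension is plated, and crushing can then decide between positive and negative. Brief hand grinding overlooks something like a quarter of positive stones, though that figure is tentative. A short bead beating appears to recover more cells than it kills. Process every stone in a reinforced tube with metal beads, once, for 15 seconds at about 8,000 rpm, and report empty plates as below 100 colony-forming units per mL.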